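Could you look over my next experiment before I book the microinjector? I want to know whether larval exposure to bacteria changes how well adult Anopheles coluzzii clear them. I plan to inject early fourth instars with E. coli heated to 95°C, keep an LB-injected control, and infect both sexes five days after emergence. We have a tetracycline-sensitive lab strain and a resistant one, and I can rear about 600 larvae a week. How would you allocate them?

Build the experiment around live bacteria. Heated cells are likely to resemble your LB control, while a live larval infection can reduce adult loads by well over half. The stimulus seems to need to survive the pupal stage.

Divide the larvae among five treatments: live sensitive E. coli, heated culture, sterile LB, no injection, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. For the live group, adjust a fresh overnight culture to an OD600 near 5 and inject 69 nL into the mesothorax. Plate the inoculum to confirm about 34,000 colony-forming units per larva.

Give adults a similar dose of your resistant strain, then plate them individually on tetracycline after 24 hours. Run three or more trials with at least ten adults per treatment and sex, and analyze treatment, sex and their interaction.

Persistence is unproven and your species may differ, so see whether beads protect where heated cells fail. Also reserve unchallenged adults for antibiotic-free plating and hemocyte counts. If bacteria remain or hemocytes are elevated, call the effect transstadial immune activation.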